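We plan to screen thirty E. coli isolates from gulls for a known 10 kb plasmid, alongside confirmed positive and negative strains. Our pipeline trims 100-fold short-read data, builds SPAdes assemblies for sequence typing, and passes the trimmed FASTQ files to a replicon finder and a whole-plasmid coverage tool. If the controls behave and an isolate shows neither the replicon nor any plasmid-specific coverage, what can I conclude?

Two negatives from one pipeline make me ask whether an earlier stage could have deleted the target for both, in which case their agreement would mean little. SPAdes can do that: an entire plasmid may disappear from contigs and graph while remaining recoverable from the reads, so that a carrier is scored as empty.

For that to affect you, however, the searches would have to run on assembler output. Yours take the FASTQ files, and the assemblies serve only for typing. Nothing SPAdes discards can change your result.

With that depth and working controls, take the negative at face value for the material sequenced. Report the plasmid as "not detected in the reads" and carry on with the survey.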